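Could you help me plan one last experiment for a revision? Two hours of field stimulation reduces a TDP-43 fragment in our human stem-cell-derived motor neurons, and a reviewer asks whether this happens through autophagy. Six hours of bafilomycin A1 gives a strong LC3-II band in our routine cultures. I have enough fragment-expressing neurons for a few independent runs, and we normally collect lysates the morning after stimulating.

First establish that the block survives stimulation, which can largely abolish the LC3-II buildup seen in routine cultures. Support for this effect is limited, so test your own neurons.

Cross bafilomycin or vehicle with stimulation or sham, stimulating during the final two of six drug hours. Collect immediately, since markers could recover overnight. Using loading-normalized LC3-II, divide the drug-minus-vehicle increase in stimulated neurons by the increase in sham neurons. If that ratio is consistently well below one, continued fragment loss cannot exclude autophagy. Try another dose or blocker, and validate it the same way.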